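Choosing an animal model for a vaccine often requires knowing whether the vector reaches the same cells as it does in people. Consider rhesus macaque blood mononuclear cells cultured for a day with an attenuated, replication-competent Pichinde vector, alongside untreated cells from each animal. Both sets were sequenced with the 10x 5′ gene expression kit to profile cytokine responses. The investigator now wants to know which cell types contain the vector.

The existing reads are the place to look. Pichinde RNAs have no poly(A) tails, which seems to call for virus-specific primers, yet the kit's oligo-dT captures them, possibly by internal priming. They go uncounted when the reference contains only host genes.

Add the vector's NP, GP, L, Z and transgene coding sequences to the macaque reference as annotated genes, and realign every sample. Score a cell as positive if any of these genes is detected. Within each animal and cell type, divide positive cells by total cells, and report depth-normalized NP among positives separately as a measure of load.

Untreated cultures should be negative. Inspect lymphocytes and empty droplets from exposed cultures for ambient RNA, and raise the threshold if background is appreciable.

In human cultures, expect roughly a third of monocytes to be positive after a day at a multiplicity of one. That expectation is unverified for macaques, so compare against an independent measure such as flow cytometry. Custom primers become worthwhile only if that measure shows infection while the RNA signal stays poor.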